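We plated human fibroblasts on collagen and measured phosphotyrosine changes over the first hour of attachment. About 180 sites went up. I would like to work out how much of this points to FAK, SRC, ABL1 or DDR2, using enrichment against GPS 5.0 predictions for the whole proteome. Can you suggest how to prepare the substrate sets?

Most people would take the strictest cutoff, but that makes GPS 5.0 tyrosine kinase sets overlap more, even across families. Their top scores may converge on the same heavily studied sites.

Build sets from known phosphotyrosines at false-positive rates of 15%, 9% and 4%. At each rate, count the tyrosine kinases whose intersection with another set is at least half their union. Choose the rate that minimises this count while covering enough sites, expecting 15%. If any of your four still overlap that strongly, attribute the signal to them jointly.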